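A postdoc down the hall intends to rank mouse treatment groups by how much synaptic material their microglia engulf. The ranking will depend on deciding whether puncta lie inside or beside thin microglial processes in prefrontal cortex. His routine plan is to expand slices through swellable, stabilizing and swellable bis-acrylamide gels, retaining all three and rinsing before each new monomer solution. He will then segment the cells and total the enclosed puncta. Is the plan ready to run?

He should insert a quench ahead of each of the last two castings. For this, the gel spends 2.5 hours at 37 °C, under gentle agitation, in ultrapure water holding 0.2% ammonium persulfate and 0.2% TEMED but no monomer. Water washes follow, one lasting 30 minutes at 37 °C and one at room temperature.

Mouse brain treated this way keeps its geometry better during expansion. The case for it is experience with the preparation, not a measured head-to-head result. Geometry is central to his ranking, because a distorted cell boundary makes it harder to decide which side a punctum is on, and totaling more puncta will not repair the boundary.

His plan assumes that rinsing leaves an inert gel. It actually leaves network-bound vinyl groups that can participate in the following polymerization, although their removal is only one candidate explanation for the benefit.

I would approve the plan with one revision: every treatment group gets the quench and washes after the first expansion and again after the stabilizing gel is washed.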